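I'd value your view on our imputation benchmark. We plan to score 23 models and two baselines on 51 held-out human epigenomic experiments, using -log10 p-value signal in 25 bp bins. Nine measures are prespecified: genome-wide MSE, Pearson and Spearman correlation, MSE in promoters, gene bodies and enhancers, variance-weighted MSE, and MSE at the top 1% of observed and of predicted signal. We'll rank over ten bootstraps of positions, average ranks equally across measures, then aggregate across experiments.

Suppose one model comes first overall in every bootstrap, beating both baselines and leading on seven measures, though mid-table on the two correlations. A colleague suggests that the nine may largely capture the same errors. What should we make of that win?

Consider what each score responds to. Seven of your nine are squared error on the same residuals, with different masks or weights. On a -log10 p-value track, most bins lie near zero while a few peaks reach tens or hundreds. One bin missed by 100 costs as much as ten thousand bins missed by one. Those tall peaks dominate genome-wide MSE, populate both top 1% sets, tend to vary most across samples and often fall in promoters, enhancers or genes. The masks differ, but they are likely to count many of the same errors repeatedly.

Now imagine a model with no better grasp of where signal lies or what distinguishes cell types, but with peak heights better scaled to the test data. It could lead all seven MSE measures and remain mid-table on both correlations, which ignore overall scale. That is exactly your pattern. It could also beat both baselines and win every bootstrap, because resampling millions of positions barely changes a systematic advantage.

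The weighting is enough to decide the result. For illustration, a model ranked first on seven measures and twelfth on two averages 3.4, beating a rival ranked fifth and first respectively, at 4.1. Give the two families equal weight and the rival wins, 3.0 to 6.5. Prespecification protects you from cherry-picking, but it doesn't make the measures independent.

Your colleague is very probably right. Report the prespecified win as a stable advantage in squared error, which is useful if amplitude matters, without claiming broad superiority. Then correlate model rankings across the measures and rerank with redundant ones grouped. Rescore after calibrating every model's scale on separate chromosomes, and add peak precision and recall, particularly at cell-type-specific sites. If the lead disappears after calibration, it mainly reflected getting signal magnitude right.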